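When two samples come from different parts of a thing, we are apt to announce that the thing itself has changed. Take a strip that separates blood into cells and plasma. Nobody knows why, but protein recovery is highest next to the red cells. Cut closer on your second strip, and you will report a rise that never occurred.

Or take fly larvae carrying patches of slow-growing cells. Those patches occupy less of the developing wing in males, again for unknown reasons. Collect more males in one group, and the cells appear to be losing more ground. Both errors come from letting the sampled part vary.

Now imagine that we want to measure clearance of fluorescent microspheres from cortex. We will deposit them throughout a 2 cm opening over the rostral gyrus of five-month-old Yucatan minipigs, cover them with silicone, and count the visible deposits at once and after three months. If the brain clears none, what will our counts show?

Notice that we let an opening choose our sample on two distant dates, and anything it stops showing will count as gone. The exposed cortex is our piece of strip, and the medial and lateral deposits are our two sexes, unequally represented the second time. The count will fall, and we will claim clearance where there was none.

You could not guess the direction from flies or strips. In young Yucatans, the skull remodels and buries the lateral cortex within 1–3.5 months, leaving the medial cortex exposed. So put the deposits in the medial half, spaced from front to back and clear of the sagittal sinus. Record them against the vessels. Before you call any deposit cleared, follow those vessels and open up the lateral rim.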